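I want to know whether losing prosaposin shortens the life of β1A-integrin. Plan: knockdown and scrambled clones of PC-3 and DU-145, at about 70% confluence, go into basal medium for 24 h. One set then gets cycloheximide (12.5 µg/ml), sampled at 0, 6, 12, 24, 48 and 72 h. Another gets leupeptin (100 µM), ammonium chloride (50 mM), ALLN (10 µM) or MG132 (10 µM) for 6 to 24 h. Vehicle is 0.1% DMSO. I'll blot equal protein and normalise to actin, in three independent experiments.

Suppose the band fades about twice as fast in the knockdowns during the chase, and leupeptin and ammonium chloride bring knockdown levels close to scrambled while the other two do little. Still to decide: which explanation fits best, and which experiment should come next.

I'll start where β1A is made, as a precursor in the endoplasmic reticulum. It can be destroyed from there by the proteasome or mature into the slower-migrating form that reaches the surface. Maturation continues under cycloheximide, so a fading precursor band need not mean degradation. Counting both forms deals with that, and conversion alone would not explain restoration by lysosomal inhibitors.

From the surface, integrin is internalised and either recycled or sent to lysosomes. It could also leave my sample in dying, detached cells, a real possibility after a day of starvation and 48 to 72 hours of cycloheximide. But those cells take their actin with them, and I load equal protein. To create a twofold difference, death would have to strip integrin selectively from the remaining knockdown cells in both lines. Toxicity is also a poor explanation for two different inhibitors raising the band within 24 hours. I'd check viability and fit the decay over the healthy time points, expecting the difference to hold.

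In the lysosome, cleavage removes the protein from its band. Leupeptin also inhibits calpains, which can clip the β1 tail, but ALLN should then have rescued it, and the ammonium chloride effect points to an acidic compartment. ALLN and MG132 can inhibit some cathepsins too, so I wouldn't name a particular protease. Whatever is spared may remain inside vesicles, which a whole-cell lysate counts along with surface integrin.

My best reading is that losing prosaposin roughly halves β1A's lifetime by increasing its lysosomal degradation, with little proteasomal contribution. Next I'd biotinylate the cell surface and chase labelled β1A for up to 24 hours without cycloheximide, with and without leupeptin, in scrambled, knockdown and prosaposin-restored cells. I'd expect faster loss in the knockdowns, reversed by either intervention. Short chases with cleavable biotin would then distinguish faster internalisation from poorer recycling.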